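Reading quickly, I would call a sugar a non-binder if it neither caught a protein when tethered to a surface nor displaced that protein's known ligand. Yet it can bind just as tightly in a separate pocket. The tether blocks the end that this pocket needs, and competition watches only the known site.

Likewise, a narrow X-ray beam can find similar metal chemistry on and off a leaf's hotspots, while bulk tissue gives another answer. Possibly this is because only fairly metal-rich points yield usable spectra, so dilute tissue is never sampled. In both cases, the confirmation inherits the original blind spot.

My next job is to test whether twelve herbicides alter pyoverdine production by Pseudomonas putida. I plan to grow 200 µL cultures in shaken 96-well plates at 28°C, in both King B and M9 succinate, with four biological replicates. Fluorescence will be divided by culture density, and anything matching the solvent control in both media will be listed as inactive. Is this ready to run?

My second test also repeats a condition of the first, and whatever that condition conceals will be concealed twice. The media are my two binding assays, and the well is the restriction that neither escapes. In P. aeruginosa, plates can miss reductions that show in flasks, probably because poor oxygenation already holds the controls down. That rests on one strain, so for P. putida I can only suspect that I would clear an active herbicide. Unlike the sugar problem, this calls for a different culture, since a better detector cannot find an effect that never developed.

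Two negative media are therefore not enough. Before listing anything as inactive, I will retest it in 5 mL of M9 succinate in a 50 mL flask at 180 rpm, at the highest screened dose that leaves growth normal. Matched plates will run alongside, with separate solvent controls and at least three biological replicates per format. I will write "no substantial effect" only where the confidence intervals exclude a meaningful change in both vessels.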